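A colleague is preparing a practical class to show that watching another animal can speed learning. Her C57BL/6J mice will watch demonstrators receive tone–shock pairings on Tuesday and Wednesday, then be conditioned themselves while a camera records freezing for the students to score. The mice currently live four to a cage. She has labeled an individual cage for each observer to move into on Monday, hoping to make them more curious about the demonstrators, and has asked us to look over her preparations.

Most people would separate the mice too, since brief isolation raises social motivation. In C57BL/6J observers, however, isolation starting just a day before observation weakens later fear acquisition, which is what the class is meant to see. She should keep each foursome together on Monday and reunite it after Tuesday's session. Mice should be apart only for procedures, including about 15 minutes between the last observation and conditioning. The evidence is limited and the mechanism unknown, so she should pilot the group-housed version against controls whose demonstrators hear only tones.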